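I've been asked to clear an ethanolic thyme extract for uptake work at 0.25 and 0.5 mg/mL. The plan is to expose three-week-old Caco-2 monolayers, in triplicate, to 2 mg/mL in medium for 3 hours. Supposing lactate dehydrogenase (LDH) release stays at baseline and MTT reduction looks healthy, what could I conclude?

The inference runs downward from one heavy dose of greasy material. Such materials can cluster as they become concentrated, and their response can fall. Soap-like compounds do this in fluorescent assays of bacterial lipid binding, probably because clusters trap and dim the probe. My falling signal would be LDH, so I might approve doses that make cells leak.

I could conclude nothing about the working doses. An ethanolic extract can look harmless where it precipitates yet damage membranes at a quarter or an eighth of that dose, although precipitation isn't proven to be the reason. Early MTT can miss the injury.

I'll test twofold steps from 2 to about 0.03 mg/mL, holding ethanol constant, and compare cell-free absorbance before and after centrifugation to detect precipitate. Only doses below the first to exceed 10% of full-lysis release, after subtracting vehicle, will pass.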